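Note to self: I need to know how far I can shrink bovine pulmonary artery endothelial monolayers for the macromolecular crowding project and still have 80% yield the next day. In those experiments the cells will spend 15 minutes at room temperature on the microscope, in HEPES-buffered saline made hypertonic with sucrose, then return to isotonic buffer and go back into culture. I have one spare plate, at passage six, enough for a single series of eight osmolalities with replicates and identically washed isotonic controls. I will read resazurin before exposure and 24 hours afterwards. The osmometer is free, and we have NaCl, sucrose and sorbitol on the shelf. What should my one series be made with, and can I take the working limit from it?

The real exposure is fifteen minutes in sucrose-supplemented saline at room temperature, followed by an isotonic return and a day in culture. With only one plate, the obvious choice is to copy that exposure with sucrose and read the limit directly from the curve.

Were that limit to fail later despite careful work, I would first suspect that resazurin had overstated the surviving cells. It reports reducing activity, and stressed survivors could be more active per cell. However, a full day allows much of the acute metabolic disturbance to settle, while detached and dead cells stop contributing. Some regrowth may conceal early losses, but my criterion is next-day yield, so that legitimately counts. I expect a modest error here, which a margin can absorb.

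The other solutes offer no advantage. NaCl changes external ionic strength and the gradients driving volume recovery, while sorbitol is smaller and may enter cells somewhat more readily. Either could give a different limit at the same osmolality, though results on such solute effects differ between labs, and I would have no plate left to establish the conversion. Sucrose can be taken up by endocytosis, but little should accumulate in fifteen cool minutes, and whatever does will also accumulate in the real experiments.

Concentrated sucrose is not an ideal solution, so I will use the osmometer values for the axis. Washing losses and any effect of the first resazurin incubation are shared by the isotonic controls, while the initial reading corrects for uneven seeding. Injury from swelling on return is part of the intended procedure and belongs in the result.

I will make all eight solutions with sucrose in the same HEPES-buffered saline, spanning roughly 400 to 1,600 mOsm/kg, and reproduce the planned timing, temperature and return. I will divide each well's final blank-corrected signal by its initial one, normalize to the controls, and take the highest osmolality at which the replicates stay clearly above 80%. My one check will be a phase-contrast look at 24 hours to confirm that coverage agrees. I am fairly confident this will give a usable working limit for cells of similar passage and confluence.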